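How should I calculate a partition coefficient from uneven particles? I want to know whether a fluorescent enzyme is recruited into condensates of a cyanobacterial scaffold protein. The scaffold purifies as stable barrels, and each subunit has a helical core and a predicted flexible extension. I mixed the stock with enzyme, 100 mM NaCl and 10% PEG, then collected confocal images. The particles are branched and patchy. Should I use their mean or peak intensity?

A protein locked into barrels can aggregate under crowding even when its free subunits would form droplets. Assembly can tie up the flexible regions needed for condensation. Your branched particles may therefore be clumped barrels, and either intensity could simply measure trapped enzyme. Obtain droplets before calculating anything.

1. Titrate the scaffold with urea. Use light scattering to see the barrels disappear and circular dichroism to check that the core survives. Some helicity may go with disassembly. Use the minimum that works, and abandon urea if the core gives way first.
2. Dissociate the scaffold before it sees PEG and salt, and keep it dissociated afterwards. This matters most. Supposing you need 3 M, prepare 64 µM scaffold in 4 M urea. Add one volume of 2 M urea, 200 mM NaCl and 20% PEG 8000, with 20 mM HEPES at pH 7.6 in both. These amounts come from a single protein and may need adjusting.
3. Set up scaffold in buffer only, urea only and PEG with salt for comparison.
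4. At room temperature, record turbidity at 350 nm at five minutes, then look for spheres by differential interference contrast at fifteen. Trust the images, as clumps are cloudy too.
5. Try a scaffold mutant that cannot assemble, leaving out urea. If it makes droplets, disassembly rather than denaturation is the likely explanation. Map its protein and salt range, and check fluidity by fusion or photobleaching.
6. Measure recruitment with that mutant, since molar urea could unfold your enzyme or weaken its binding. Divide the mean intensity inside droplets by the mean outside, after subtracting background from both. Include a control with the fluorescent label alone.

A ratio well above both one and the label control supports recruitment in vitro. It does not establish that the two proteins share a condensate in cells.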